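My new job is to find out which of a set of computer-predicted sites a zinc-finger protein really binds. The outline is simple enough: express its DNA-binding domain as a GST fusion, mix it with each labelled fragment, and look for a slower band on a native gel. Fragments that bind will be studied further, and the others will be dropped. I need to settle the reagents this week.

Dropping a fragment is the step I am least likely to revisit, and the outline assumes that the domain speaks for the whole protein. For Drosophila CTCF it doesn't. Its 11 fingers, fused to GST, bind some Bithorax complex sites yet miss others that the same mass of full-length fusion shifts. I don't know whether my protein behaves that way, but it is reason enough to allow for it.

I should screen with the intact protein. The CTCF starting amount, 0.2 μg per reaction, gives me somewhere to begin. I'll require a shift with a known target, and none with free GST or irrelevant DNA, before reading any candidate lane. To learn whether the domain would have sufficed, I can run equal masses of both constructs across the candidates. Agreement on a single control wouldn't answer that.

A blank with the domain alone will leave a site undecided. A shift will establish binding in the tube, with ChIP to follow for cellular occupancy. This week I'll order primers for the complete coding sequence.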